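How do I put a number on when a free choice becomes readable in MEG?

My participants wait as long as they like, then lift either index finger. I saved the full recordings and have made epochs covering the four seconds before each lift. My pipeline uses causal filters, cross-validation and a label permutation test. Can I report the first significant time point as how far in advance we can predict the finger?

No. Your epochs exclude occasions when the same activity appeared and no lift followed. Slow activity that differs at the lift also differs beforehand, so the onset may simply track its relaxation time. Permutation cannot catch this, because those differences are real.

Return to the full recordings and take past-only windows on a regular grid across every wait. Label each with the next finger, and with left, right or nothing within several horizons. On held-out blocks with natural class frequencies, measure how much MEG reduces log loss against a model without it, scoring finger and timing separately. Report only horizons where it helps. Don't sort windows by time until the lift, or the bias returns.

To interpret your aligned curve, cluster the activity into states, fit their transition matrix and simulate it. Trigger lifts from finger-associated states through an independent random gate, matching your lift rate. If your pipeline finds the same ramp there, it doesn't establish an early decision.

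This advice rests on simple models and needs ample data. Your signal may still prove predictive.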